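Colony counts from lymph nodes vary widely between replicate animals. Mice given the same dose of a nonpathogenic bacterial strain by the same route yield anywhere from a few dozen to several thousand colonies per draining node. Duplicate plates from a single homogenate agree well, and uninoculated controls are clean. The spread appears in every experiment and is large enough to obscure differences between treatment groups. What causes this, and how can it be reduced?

Most of this is probably biological: very few bacteria reach the node, so small differences in barrier crossing and killing produce large differences in counts. Your duplicates clear the plating, but not earlier steps.

- Delivery may vary. Use one operator, standardize fasting for oral dosing, and check technique with dye.
- Animals differ in microbiota and clearance. Match age and sex, spread treatments across cages, and fix the harvest interval.
- Recovery may vary. Collect every draining node, trim fat and homogenize identically. Bacteria lodged on the capsule and attached lymphatics are counted too, so uneven trimming may add spread.

To separate these, co-administer a distinguishable reference strain. If the counts track together, their ratio cancels shared variation, provided treatment doesn't affect the reference.

Expect some spread to remain, so analyze log counts and size groups accordingly. With a standard deviation of 0.6 logs, detecting a fivefold difference takes about 13 mice per group.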